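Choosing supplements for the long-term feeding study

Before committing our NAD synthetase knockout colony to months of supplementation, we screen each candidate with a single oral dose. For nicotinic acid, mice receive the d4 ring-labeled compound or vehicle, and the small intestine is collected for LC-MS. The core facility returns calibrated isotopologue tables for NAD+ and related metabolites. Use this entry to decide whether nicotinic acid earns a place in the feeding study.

1. Sum NAD+ M+0 through M+4 per tissue mass. Label alone can miss the response, because BST1 can swap nicotinic acid riboside's labeled base for endogenous nicotinamide, bypassing the synthetase.
2. Calculate dosed minus vehicle means, with confidence intervals, for total and unlabeled NAD+, since both have a baseline.
3. Advance the candidate if total NAD+ rises, even without label. Recheck at the feeding dose, where the bypass may contribute little.
4. Assign the route separately. An unlabeled gain, with increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside, supports exchange.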